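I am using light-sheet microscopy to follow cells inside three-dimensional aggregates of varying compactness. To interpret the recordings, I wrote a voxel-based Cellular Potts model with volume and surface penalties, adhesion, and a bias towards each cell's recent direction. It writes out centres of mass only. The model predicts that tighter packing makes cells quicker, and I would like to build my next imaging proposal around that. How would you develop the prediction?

Begin by finding out whether it holds for cells that cannot come apart. Volume and surface penalties permit disconnected voxels, so a driven cell may seep through packed neighbours in fragments. Its centre of mass would simply report rapid progress.

1. Export the full label volumes and inspect them with distinct cell colours. Count connected components in three dimensions, since slices can make whole cells look divided, and account for periodic faces. Plot fragmentation against packing.
2. Reject voxel copies that would disconnect a cell, alter nothing else, and redo every packing level. Your prediction depends chiefly on this comparison, which could reverse it.
3. Check that unobstructed cells retain realistic motility, and recalibrate otherwise. The size of the error in your geometry is unknown, so vary propulsion and contact energies.
4. Measure directional persistence alongside speed. Extra speed with no extra persistence is a reason for caution.

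If the effect goes when fragmentation goes, leave it out of the proposal. If intact cells retain it, remove ingredients singly to identify what your imaging should test.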